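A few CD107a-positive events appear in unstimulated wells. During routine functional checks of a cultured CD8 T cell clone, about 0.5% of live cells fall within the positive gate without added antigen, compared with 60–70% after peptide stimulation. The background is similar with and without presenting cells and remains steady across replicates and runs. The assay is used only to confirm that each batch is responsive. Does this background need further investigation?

No, a steady 0.5% background against a 60 to 70% response is a clean result. A few CD107a-positive events are normal in cultured CD8 clones, reflecting a little spontaneous degranulation or membrane turnover and where the gate sits. Seeing the same level with and without presenting cells also argues against those cells stimulating the clone.

Keep the unstimulated control and the same gating approach, record both values for each batch, and carry on. I'd only look again if the background climbed to several percent and stayed there, or the peptide response fell clearly below its usual range. In that case, first check viability and the time since the last restimulation or IL-2 feed.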